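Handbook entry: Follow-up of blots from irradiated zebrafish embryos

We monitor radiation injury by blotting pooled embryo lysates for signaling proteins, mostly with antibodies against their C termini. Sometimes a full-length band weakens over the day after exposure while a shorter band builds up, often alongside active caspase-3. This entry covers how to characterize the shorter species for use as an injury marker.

Establish whether the short protein needs its supposed parent before calling it a fragment. In mouse fibroblasts, DNA damage induces FRNK from an internal FAK promoter while FAK is separately lost, mimicking cleavage. Whether your fish gene behaves similarly needs testing.

1. Map epitopes and internal promoters, because separate products can share a C terminus.
2. Most importantly, irradiate embryos lacking the full-length protein, including any maternal supply, but retaining the internal transcription unit. A band appearing there cannot be its fragment.
3. Apply QVD-OPh and verify caspase inhibition. Persistence argues against caspase cleavage.
4. Block transcription or translation at doses established for embryos. Suppression supports synthesis but is insufficient, because these drugs also alter apoptosis.
5. Run RT-PCR on short-specific, parent-specific and shared regions, since shared primers cannot identify the transcript.
6. Delete any short-specific noncoding region. Losing the band while preserving parent expression confirms its origin.
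7. Investigate the parent's decline separately. Map cleavage sites only if the band requires the parent, since an independent product appears whichever mutant you express.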